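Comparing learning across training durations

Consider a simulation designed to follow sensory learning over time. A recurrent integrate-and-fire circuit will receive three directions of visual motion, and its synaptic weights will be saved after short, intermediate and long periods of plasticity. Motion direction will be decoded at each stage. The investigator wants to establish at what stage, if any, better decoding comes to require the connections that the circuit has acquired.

A hasty analysis would freeze and shuffle each saved network and declare learned wiring necessary from the first stage at which decoding collapses. That could assign a date to a requirement that never arises. Where plasticity strengthens inhibition, a shuffled network can perform at chance while a random network with equally strong inhibition achieves nearly the trained accuracy. This recovery is established for simulated three-stimulus classification near ceiling, with inputs strongly favoring plasticity. Its extent at earlier stages of training has to be measured.

Each stage therefore needs its own untrained control, because the balance can move throughout learning. Begin by calculating, for excitation and inhibition separately,

S = mean peak conductance × decay time × |resting potential − reversal potential|.

The conductance must include the weights at that stage. The balance is g = S(inhibitory)/S(excitatory). Calculate it for the starting network too.

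For every stage, sample a new network from the initial weight distribution and multiply its inhibitory weights by g(stage)/g(initial). Run it without plasticity. This rescaling is the decisive step, since an unscaled baseline differs from the trained circuit in both wiring and balance.

Present the same motion inputs to the initial, trained and matched circuits. Train a separate readout for each, evaluate it on responses withheld from fitting, and repeat across several seeds. Plot the three accuracies against training duration.

Where the matched curve lies well below the trained curve, refine the control by matching the mean strength of every connection type and the firing rates, irregularity and synchrony during stimulation. A separation that persists may reflect weight arrangement, weight distribution or continued plasticity, and the plot does not distinguish among them.

Where the matched curve rises with the trained one, it leaves the trained circuit's mechanism open but settles the question of necessity. Report the recovered gain at each such stage as not requiring learned connectivity.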